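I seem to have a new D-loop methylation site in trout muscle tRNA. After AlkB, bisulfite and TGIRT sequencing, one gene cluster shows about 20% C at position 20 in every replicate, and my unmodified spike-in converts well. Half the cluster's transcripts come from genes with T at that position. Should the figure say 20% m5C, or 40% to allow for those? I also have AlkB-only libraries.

Neither is justified yet. Those T genes may be generating your signal: modified U20, probably acp3U, resists AlkB and often reads as C with TGIRT. Replicates and spike-ins cannot reveal this. Sort your AlkB-only reads by gene differences outside position 20, then measure how often the T-gene transcripts show C. A rate of 40% in half the pool would explain everything you see, and doubling would only magnify the error. Claim m5C only if bisulfite retention clearly exceeds that contribution or persists in reads independently assigned to the C genes.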